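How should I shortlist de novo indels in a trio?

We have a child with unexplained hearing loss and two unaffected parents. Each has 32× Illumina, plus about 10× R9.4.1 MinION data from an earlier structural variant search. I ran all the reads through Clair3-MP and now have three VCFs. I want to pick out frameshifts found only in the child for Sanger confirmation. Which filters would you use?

Regenerate the three VCFs from Illumina alone before you filter. At your depths, including the MinION reads can make calling about three times as error-prone, and indels take the worst of it. A handful of R9.4.1 reads will disagree over repeat lengths, and the network does not reliably discount them, even when trained at that coverage. A false call in the child or a missed call in a parent then looks de novo.

From the new calls, keep confident heterozygous indels in the child where both parents are well covered and lack the allele. Remove common population variants, annotate frameshifts, inspect the alignments, and send the survivors for Sanger sequencing.

Keep the long reads for structural variants. They would help small-variant calling if your Illumina were below about 15×, or, at nearer 30× Nanopore, for SNPs and duplicated genes.

Not every lab sees the same penalty. You can measure yours on a Genome in a Bottle sample withheld from training and reduced to your depths. Stay with Illumina unless (1 − joint F1)/(1 − Illumina F1) is under one for indels.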